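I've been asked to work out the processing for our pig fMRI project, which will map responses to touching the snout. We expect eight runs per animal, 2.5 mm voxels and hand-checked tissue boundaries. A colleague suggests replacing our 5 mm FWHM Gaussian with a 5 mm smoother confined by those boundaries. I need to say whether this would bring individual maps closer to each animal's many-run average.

A head-to-head result won't tell me whether either option improves on the original maps. Smoothing helps between-run reliability in human sensory mapping, but that's a different score, and I don't know what it will do for accuracy in pigs. I'll include no smoothing alongside 2.5, 5 and 7.5 mm for each method. Four runs will form the reference, and I'll score the other four by Dice overlap and absolute error, keeping their noise separate.

The two 5 mm settings aren't equally strong, either. Blocking connections at boundaries means averaging fewer voxels, so I could mistake a benefit of light smoothing for an anatomical one. I'll put white noise on each pig's grid, run both smoothers, and compare the leftover gray-matter variance. If the confined one leaves more, I'll step the Gaussian down until they're level and redo the scores. That gets me close, though real noise is correlated across space.

I'll recommend switching only if the confined smoother beats the reduced Gaussian and the unsmoothed maps. If it doesn't, we'll use the better of those two.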